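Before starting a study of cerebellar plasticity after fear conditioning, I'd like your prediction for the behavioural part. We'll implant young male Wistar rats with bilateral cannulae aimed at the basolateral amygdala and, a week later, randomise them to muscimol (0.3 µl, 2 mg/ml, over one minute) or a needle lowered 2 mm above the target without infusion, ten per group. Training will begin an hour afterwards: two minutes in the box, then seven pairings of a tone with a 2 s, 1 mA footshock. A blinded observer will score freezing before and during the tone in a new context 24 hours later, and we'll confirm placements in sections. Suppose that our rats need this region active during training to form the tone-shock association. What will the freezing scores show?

I first need to know whether the amygdala will be silent at the right time. Each side receives 0.6 µg of muscimol, about 5 nmol, which is an ample dose. It acts within minutes and lasts for hours, so it should cover the whole training session and have essentially worn off by the test.

Might it change movement or exploration enough to confound the result? Some drug could spread beyond the target and alter activity during training. However, the tone and shock arrive whatever the rat does, so learning requires no particular movement or exploration. The rats would have to be so sedated that they barely registered a tone or a 1 mA shock, which is unlikely with a local 0.3 µl infusion. Freezing is also measured the next day, after any motor effect should have passed. Watching the first two minutes and the reactions to shock would reveal a gross problem.

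I also notice that the controls receive no fluid and their needle stops short, so the groups differ in local injury as well as drug. That injury would have to disable much of the nucleus on both sides to mimic inactivation, which is improbable at this volume. Vehicle at the target would be a tighter control, and spread to the central nucleus limits anatomical precision, but neither point changes my prediction.

I expect both groups to freeze little before the tone in the new context, perhaps with slightly more generalised freezing in controls. During the tone, controls should freeze strongly, roughly 60 to 80% of the time, while correctly implanted muscimol rats should stay much nearer baseline, roughly 10 to 30%. Any muscimol rats that freeze substantially are likely to have a missed or incomplete infusion on one side. Given your premise, the difference will reflect failure to form the tone-shock memory.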